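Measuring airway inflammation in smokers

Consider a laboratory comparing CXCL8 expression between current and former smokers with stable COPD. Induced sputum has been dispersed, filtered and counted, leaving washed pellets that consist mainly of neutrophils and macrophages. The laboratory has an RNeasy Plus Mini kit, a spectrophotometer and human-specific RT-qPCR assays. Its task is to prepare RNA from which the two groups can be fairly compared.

Vortex the cells in lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads before they reach the gDNA eliminator column. Use about one million cells in 350–600 µL of Buffer RLT Plus, allowing for liquid held by the beads. Centrifuge at 12,000 × g for 1 minute, pass the supernatant through the eliminator, and purify RNA from the flow-through without DNase.

The beads are there for the bacteria in sputum. These probably survive ordinary lysis, which would explain why their DNA escapes a column that captures only released DNA. The contaminant inflates absorbance, so too little RNA enters reverse transcription, however specific the human primers are. Removing it afterwards can take repeated DNase digestions, which degrade RNA.

Because the procedure rests on limited evidence, verify it on split pellets extracted with and without beads. Amplify the RNA, without reverse transcription, using universal bacterial primers and a polymerase that gives a clean no-template control. The absence of a band means that bacterial DNA is undetectable by that assay.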